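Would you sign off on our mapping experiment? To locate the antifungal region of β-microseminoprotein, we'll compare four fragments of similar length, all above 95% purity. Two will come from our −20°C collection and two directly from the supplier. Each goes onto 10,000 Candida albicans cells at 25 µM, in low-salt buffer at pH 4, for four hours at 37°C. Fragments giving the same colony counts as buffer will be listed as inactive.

Your samples differ in history as well as in sequence. Material that has sat in storage has had the chance to bind contaminants, and if one of those blocks its action, a reversible condition of the sample gets recorded as a property of the molecule.

Here the two freezer fragments are the ones at risk. Calcium inhibits killing by these peptides, and stored lots can fail even in an acidic buffer to which none is added, probably because they hold traces of it. Your map could therefore omit a region that really is antifungal. Strong killing by a new fragment would be no reassurance, since it says nothing about what is bound to an old one.

I'll sign once every fragment is also tested with EDTA, which can restore activity lost in storage. Premix each with an equimolar amount, for 25 µM of both in the tube, and add a shared control of 25 µM EDTA without peptide. Replicate everything at matched volume and pH. Report two figures per fragment: killing by peptide relative to buffer, and killing by the mixture relative to EDTA alone.

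Nobody knows how complete the recovery is, so don't rank old against new on small differences. If a stored fragment still does nothing, repeat it with 50 µM EDTA, a 50 µM EDTA-only control and fresh peptide of that same sequence before you list it as inactive.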